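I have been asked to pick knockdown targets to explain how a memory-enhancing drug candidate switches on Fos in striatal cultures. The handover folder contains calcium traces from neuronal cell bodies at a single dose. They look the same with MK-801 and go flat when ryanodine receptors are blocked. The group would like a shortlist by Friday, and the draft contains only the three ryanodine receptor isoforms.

That shortlist assumes the traces represent the entire neuron. Yet a store-rich soma can give exactly this pattern while NMDA receptors admit plenty of calcium, probably along dendrites. Both inhibitors were read in the same place, so their agreement cannot justify dropping those receptors.

Before ordering anything, I need several doses crossed with no blocker, MK-801, store blockade and both. I will outline somata, neurites and all cellular area on baseline images, confirm that each responds to NMDA, and calculate background-subtracted (F − F₀)/F₀, with F₀ as baseline. Neurites need their own trace because bright somata can swamp the average.

The dendritic location is only an inference, so my deciding check will be ten-minute ⁴⁵Ca uptake. I will compare drug minus vehicle against drug with blocker minus blocker alone, since the blockers shift resting uptake themselves.

If MK-801 suppresses evoked uptake, the NMDA receptor subunit GluN1 joins the shortlist, even though activation could be indirect. For Friday, I can say only that the somatic rise depends on stores.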